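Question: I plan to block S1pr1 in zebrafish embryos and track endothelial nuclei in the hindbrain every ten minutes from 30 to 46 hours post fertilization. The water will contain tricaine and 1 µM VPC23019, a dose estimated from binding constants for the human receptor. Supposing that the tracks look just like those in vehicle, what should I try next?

Best answer: Look at where your drug and dose came from. Potency and selectivity measured in mammals needn't survive a move into a whole fish embryo. Altered receptors and poor uptake are plausible reasons, though neither has been tested here. Your dose is fifty times below the known working concentration, so unchanged tracks could wrongly clear S1pr1.

Simply raising it costs you the subtype. At 50 µM, VPC23019 appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. Try 100 µM TY52156, which is labelled for mammalian S1PR3 but acts selectively on zebrafish S1pr1.

Vessels can look normal even when the drug works, so test it separately. Inject each of those four receptors' mRNAs into its own batch of one-cell embryos, starting with 150–300 pg for s1pr1. Give drug or vehicle from 5.5 to 24 hours, and return to tracking with a dose that rescues only the s1pr1 phenotype.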